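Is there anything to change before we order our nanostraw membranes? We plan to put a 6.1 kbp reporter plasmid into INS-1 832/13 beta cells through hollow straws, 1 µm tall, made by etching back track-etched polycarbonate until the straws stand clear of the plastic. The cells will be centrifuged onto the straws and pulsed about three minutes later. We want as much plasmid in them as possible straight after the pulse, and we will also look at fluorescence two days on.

**Best answer:** The usual design leaves polycarbonate exposed between the straws and trusts the centrifuge to supply all the contact needed, and that costs you delivery. With freshly spun INS-1 cells and a plasmid of your size, straws on an alumina-coated floor deliver more than straws on a plastic one. Cells may grip alumina sooner and seal better, although that explanation is unproven.

1. Order 1 µm alumina straws with the floor coated in alumina too. This is the change that matters, so make sure the etch won't leave bare plastic in the finished device. For the floor, start from the recipe for flat nanopore membranes, which is about 12 nm by atomic layer deposition at 90 °C.
2. Spin the cells onto the straws at 200g for one minute.
3. Stand the membrane on 0.2 mg/ml plasmid in Milli-Q water, with the electrodes 0.5 mm apart.
4. Give two 40-second trains of 28 V pulses, 200 µs long, at 40 Hz.
5. On the first run, use YOYO-1-labelled plasmid and measure uptake by flow cytometry immediately. Include unpulsed cells and your original straw design.
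6. At 48 hours, measure expression and the absolute number of cells, with an untreated culture for reference.

That count matters because cells detach after these straws deliver plasmid. They don't detach after plasmid-free pulses, so a mock pulse won't warn you of the loss. Fully coated straws give greater immediate delivery than either plastic-floored straws or flat alumina-coated nanopores, but they leave the fewest cells at two days. All three leave fewer than an untreated culture has, and a percentage of fluorescent cells hides this.

A project that mainly needed cells left on day two would be better served by flat alumina-coated pores. Your priority is immediate uptake, so order the straws with the alumina floor.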